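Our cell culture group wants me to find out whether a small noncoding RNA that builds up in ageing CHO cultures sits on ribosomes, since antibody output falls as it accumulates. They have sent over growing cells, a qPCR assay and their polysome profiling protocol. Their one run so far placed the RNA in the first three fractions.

Ordinarily I'd fix lightly or not at all and aim for crisp peaks, but crisp peaks say nothing about whether a labile RNA stayed attached. I should optimize retention instead, meaning signal from 40S downward in the tube divided by total signal. That may take around 2% formaldehyde, given to cells for 10 minutes at room temperature, followed by quenching and sonication. Cross-linked polysomes will endure that. As CHO cells may differ, I'll climb from zero through 0.5, 1, 2% and beyond until retention flattens, stepping back if lysis fails. Blunter peaks are acceptable.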